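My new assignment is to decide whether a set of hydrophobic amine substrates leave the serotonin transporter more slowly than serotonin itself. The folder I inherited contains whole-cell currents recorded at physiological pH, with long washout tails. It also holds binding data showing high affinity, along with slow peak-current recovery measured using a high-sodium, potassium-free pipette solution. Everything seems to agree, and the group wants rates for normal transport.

Does that agreement prove anything? Binding is an equilibrium measurement, and recovery without internal potassium reports dissociation in exchange mode. Neither validates a slow tail during forward cycling. These bases can soak into the cell and drift back out, so the tails could be repeated activation.

I need new recordings, with high potassium and low sodium in a pH 7.2 pipette solution and the bath at pH 5.5 from the first cell. The neutral fraction, 1/(1 + 10^(pKa − pH)), will drop roughly 80-fold. I'll verify that serotonin's Km moves little.

Acid alone won't settle it, though, because even residual loading can stretch a buffer wash. After five seconds at five to ten times Km, I must move directly into acidic bath containing 100 µM cocaine, in under 100 ms. That catches transporters as they face outward again. I'll handle serotonin the same way and compare single-exponential fits.

If the lag disappears, as all of it might, it was rebinding. If it stays, release or a conformational step may be slow. Reports from other groups conflict, so I'll also try tenfold more substrate, where further slowing would suggest leftover permeation.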